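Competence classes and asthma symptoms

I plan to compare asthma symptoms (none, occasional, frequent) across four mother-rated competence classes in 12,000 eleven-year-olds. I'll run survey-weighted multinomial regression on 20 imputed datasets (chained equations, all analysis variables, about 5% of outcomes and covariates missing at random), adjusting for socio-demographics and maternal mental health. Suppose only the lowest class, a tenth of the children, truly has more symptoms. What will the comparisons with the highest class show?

Your comparison depends on whether anything besides symptoms differs between the lowest and highest classes in a way that the model would mistake for asthma.

One candidate is the imputation, since the lowest class may have more missing data and so more model-generated values. Those errors needn't cancel automatically, but your imputation includes class, outcome and covariates, and the data are missing at random. It should therefore carry the observed relationships into the gaps, with pooling across 20 datasets reflecting the uncertainty. Provided class is entered as categories and the survey design is represented, there is little room for distortion. Even omitting class altogether would dilute the association by only roughly the 5% imputed.

Another is that mothers presumably report both competence and symptoms, so a distressed mother might rate both unfavourably. That error would not cancel between classes. However, you adjust for maternal mental health, and questions about wheeze are fairly concrete. Residual reporting differences could nudge the estimates, but are unlikely to create a convincing excess in the middle classes.

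Class assignment is also imperfect. Some children who belong in the lowest class will land in its neighbour and vice versa, slightly weakening the true contrast. With reasonably separated classes, very few will reach the highest class, so your reference stays sound.

You should see relative risk ratios above one for the lowest class against the highest, for whichever symptom categories are truly raised, and ratios near one for the two middle classes. With about 1,200 children in the lowest class, a ratio of roughly 1.5 should usually be detectable for a category affecting around a tenth of children, while rarer frequent symptoms will have a wider interval. Complete-case estimates should look much the same, with slightly less precision, and the plan can go ahead as it stands.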